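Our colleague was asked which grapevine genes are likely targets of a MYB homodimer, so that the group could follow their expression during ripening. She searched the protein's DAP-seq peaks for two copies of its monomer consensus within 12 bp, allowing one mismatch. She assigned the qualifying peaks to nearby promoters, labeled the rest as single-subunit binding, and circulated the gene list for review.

The list could omit genes carrying the commonest dimer site. When subunits sit about 0–1 bp apart, one may recognize bases too different for a single mismatch to cover. Before labeling the remaining peaks, learn unconstrained whole-site matrices from high-throughput SELEX with full-length protein and long inserts. Check their enrichment in real over shuffled peaks, then change the informative bases in any altered half and rescan. A sharp loss of matches supports that half's contribution. Add genes with validated sites, or keep the present list if both learned halves resemble the monomer.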